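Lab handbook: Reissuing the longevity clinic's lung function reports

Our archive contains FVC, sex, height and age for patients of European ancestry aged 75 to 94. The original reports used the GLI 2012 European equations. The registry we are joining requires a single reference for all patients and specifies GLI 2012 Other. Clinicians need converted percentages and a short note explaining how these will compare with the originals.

1. Confirm which equation is required. A pooled reference refitted with constant group weights can build an age-related change in ancestry mix into its curve. This apparently explains why GLI 2023 FVC passes the European prediction at about 78 in women and 91 in men. Our registry uses 2012 Other, which averages the four groups and keeps their shared age curve, so the ordinary conversion is sufficient and no search for crossovers is needed.

2. Compute the Other prediction from the sex, age and height recorded at each visit. Using the original inputs ensures that only the reference changes.

3. Divide measured FVC by that prediction and multiply by 100. Other lies below European by a fixed proportion within each sex, so every percentage will rise, even for the oldest patients.

4. Check that the ratio of new to old percentages is constant within each sex. Variation beyond rounding indicates an input or coding error.

5. Label the reports with the reference used, and explain that the increase reflects a lower predicted volume. Clinicians might otherwise read it as improvement.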